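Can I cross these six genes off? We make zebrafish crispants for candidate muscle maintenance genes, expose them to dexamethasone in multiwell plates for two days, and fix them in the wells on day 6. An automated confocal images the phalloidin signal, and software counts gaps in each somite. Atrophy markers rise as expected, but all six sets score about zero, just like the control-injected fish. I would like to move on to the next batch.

Best answer: A gap appears only when a fiber actually detaches, and larvae idling in wells probably put little strain on even fragile muscle. Your zeros therefore cannot exclude those genes.

Rerun the plates, letting the fish swim freely for a final hour at 39 °C, measured in the wells. Only afterward add tricaine and fix. Run solvent controls and a duplicate plate at 28.5 °C. The recipe is not widely validated, so first check that it mildly damages dosed control-injected fish while sparing undosed ones. Then compare heat-challenged counts, watching for sluggish crispants, which could look falsely protected.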